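A tool that reaches only part of its target leaves the rest looking like something else. Small tracer injections in young mice miss the earliest-born cortical neurons when marking those that project below the forebrain. Classing all untraced cells as the other type then distorts the order of birth.

Similarly, a reporter for fibroblast activation, probably slow to appear, overlooks most activated cells soon after a mouse heart attack. They end up among the supposedly resting cells and shrink the measured difference.

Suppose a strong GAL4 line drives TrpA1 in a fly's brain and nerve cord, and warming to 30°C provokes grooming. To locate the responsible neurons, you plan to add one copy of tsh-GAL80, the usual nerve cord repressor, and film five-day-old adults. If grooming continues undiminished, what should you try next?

Reading that outcome requires the subtraction to be complete, since a few missed members can sustain a population's function. Unrepressed cord neurons would be your untraced cells, and you could wrongly assign their behaviour to the brain.

GAL80's reach depends on both driver and cell type. In clock neurons, one Cry-GAL80 copy leaves DvPdf-GAL4 working in PDF-positive cells that contain CRY. Your pairing needs its own check.

1. Image five-day-old cords carrying a GFP reporter, beside siblings without GAL80.
2. Score cell bodies and fibres, distinguishing local neurons from descending axons.
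3. If local cells persist, try a second GAL80 copy or one specific to them.
4. Image again before retesting grooming.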